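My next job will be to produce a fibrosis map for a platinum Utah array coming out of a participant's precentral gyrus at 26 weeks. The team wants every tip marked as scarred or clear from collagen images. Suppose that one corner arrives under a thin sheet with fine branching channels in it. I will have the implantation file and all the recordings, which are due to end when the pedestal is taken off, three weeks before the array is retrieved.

Those branching channels would catch my attention, because they could be vessels that were on the brain before the array went in. Tissue covering the tips of a human explant can include the original pia. Second-harmonic generation shows fibrillar collagen in both pia and scar, so a bright corner would not be enough for me to mark it as fibrotic.

First I'll ask that nobody clean the array, and I'll find the pre-insertion photograph in the implantation file. A delay in fixation would be no reason to give up, as vessels can still be traceable afterwards.

I'll image from the side and then facing the tips, with the laser at 920 nm, detection at roughly 460 nm and 10% overlap between tiles. On the stitched images I'll trace each vessel, then place the traces and electrode grid over the photograph. If the paths agree, the sheet contains pia, whether or not scar has formed there too. If I can't find usable vessels, I still can't exclude pia.

Next I'll list the electrodes in the matched area and plot their spike amplitudes from the first session to the last. Large spikes would argue against the tempting explanation that this corner never entered cortex.

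The schedule limits what I can say about timing. Spikes lasting until just before retrieval would support pia being displaced during removal, but our records will stop three weeks short, with an operation in between. The array could back out during that gap. Dismissing the sheet as a removal artifact might therefore conceal a real device failure.

I'll give the team a map with three classes: uncovered, covered by tissue containing native pia, and covered by collagen-rich adherent tissue of undetermined origin. I'll attach the spike plots and state that the timing is unresolved.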